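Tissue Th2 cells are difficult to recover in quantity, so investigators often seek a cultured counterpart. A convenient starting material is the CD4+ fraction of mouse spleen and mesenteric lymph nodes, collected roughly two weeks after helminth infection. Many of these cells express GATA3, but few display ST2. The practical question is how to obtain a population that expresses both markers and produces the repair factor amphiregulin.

The decisive measure is to withhold T cell receptor stimulation. Conventional polarization is designed for naive cells, whereas infection-primed cells are ready for a tissue signal. In such cells, anti-CD3/CD28 depresses both ST2+ frequency and ST2+ number by an unknown mechanism, and IL-33 offsets this only slightly.

Suspend unselected CD4+ cells at 0.5 million/mL in complete RPMI 1640 and dispense 1.2 mL into each well of an uncoated 12-well plate. Supply human IL-2 (100 U/mL) and mouse IL-33 (25 ng/mL), then incubate for five days. Neither IL-4 nor anti-IFN-γ is required. IL-25 and TSLP (25 ng/mL each) raise output only as a pair, giving a less fully described population.

About half of the IL-4-expressing cells should acquire ST2. Assess success by the absolute GATA3+ST2+FOXP3− count and by amphiregulin release, using IL-2-only and anti-CD3/CD28 cultures as references. These checks are particularly important outside Heligmosomoides polygyrus infection, on which the method rests. The product is termed resident-like because its capacity to settle in tissue has not been demonstrated.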